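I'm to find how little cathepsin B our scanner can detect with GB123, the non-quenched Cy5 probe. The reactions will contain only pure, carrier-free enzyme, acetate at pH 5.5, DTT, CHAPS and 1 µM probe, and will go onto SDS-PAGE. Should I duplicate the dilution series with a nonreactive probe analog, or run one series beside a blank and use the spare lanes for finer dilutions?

A plain blank means comparing a reagent with its absence. That can flatter the reactive group, because the rest of the molecule may stick to something and be counted too. It needs something to stick to, though.

With this probe in serum-grown cells, that something is albumin. It gives a strong band near 66 kDa that survives SDS-PAGE, with active probe and inactive amide alike, though only a weak one with the quenched probe. Why it survives is unknown.

Could albumin reach my tubes? There are no cells, no serum and no stabilising protein in the enzyme stock. Cathepsin B is the only protein present, so that band cannot form.

I'll take the second option: one series at 1 µM probe, one blank, and closely spaced dilutions. I'll report the lowest amount whose band is reliably visible above the blank.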